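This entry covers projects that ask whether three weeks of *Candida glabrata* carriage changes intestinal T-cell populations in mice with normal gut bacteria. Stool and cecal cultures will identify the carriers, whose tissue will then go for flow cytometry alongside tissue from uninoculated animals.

A rushed comparison could mistake antibiotic effects for yeast effects, or label sparse carriers negative.

1. Pilot one gavage of 10⁸ viable cells on chow and plain water. Carriage can last three weeks, but results vary among labs.
2. Plate undiluted stool through day 21, then cecum, because cecal burdens may be only about 10³ CFU/g.
3. Believe sustained negatives after a viable dose and sensitive plating, since mice can truly clear it.
4. Schedule cytometry only when most pilot mice plateau and remain positive, with saline controls negative.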